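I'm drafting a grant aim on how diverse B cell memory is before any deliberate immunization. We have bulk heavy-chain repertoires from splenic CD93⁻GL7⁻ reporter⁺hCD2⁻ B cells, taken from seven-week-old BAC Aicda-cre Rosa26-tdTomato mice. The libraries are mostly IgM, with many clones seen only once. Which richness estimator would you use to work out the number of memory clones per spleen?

Hold off on estimating, since those singletons may be naive clones. Cells that trip Cre while developing keep Tomato into maturity, so your CD93 exclusion missed them.

Reopen the sort files and compute (T2 fraction labeled)/(mature non-germinal-center fraction labeled). Given unchanging labeling and comparable survival, that is roughly the proportion attributable to development. Not every lab finds it high, so test yours.

Base the aim on a new sort that additionally demands IgM⁻IgD⁻ cells staining for IgG or IgA. Call the result switched-memory richness. Missing some true clones is better than counting the naive repertoire.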